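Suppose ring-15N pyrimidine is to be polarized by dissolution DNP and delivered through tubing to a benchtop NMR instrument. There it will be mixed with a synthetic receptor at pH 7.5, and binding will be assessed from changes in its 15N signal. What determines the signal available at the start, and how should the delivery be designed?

Polarization is made only once, so successive losses multiply. With starting polarization P and transit survival fraction f, neutral delivery gives P × f(neutral). Basic delivery followed by neutralization gives P × f(base) × n, where n is the fraction surviving neutralization. Base therefore wins when f(base) × n exceeds f(neutral).

Simply using assay buffer assumes that f(neutral) is substantial. For ring-15N nicotinamide in at least one setup, it is effectively zero, even with D2O or a transfer magnet, whereas pH 12–13 preserves polarization. There, n is around 0.2, so base must deliver about five times more signal to break even. These values cannot be assumed for pyrimidine, and even nicotinamide results depend on the lab.

Measure both products directly. Dissolve matched samples in neutral and pH 13 media with equal EDTA, volume, tubing and delay. At the instrument, neutralize the basic one with an HCl dose established on unpolarized solution, shake for about 4 seconds, acquire immediately and confirm the pH.

Deliver in base if that signal is clearly larger and sufficient for the binding measurement. Deliver in assay buffer if its signal is usable and at least equal.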